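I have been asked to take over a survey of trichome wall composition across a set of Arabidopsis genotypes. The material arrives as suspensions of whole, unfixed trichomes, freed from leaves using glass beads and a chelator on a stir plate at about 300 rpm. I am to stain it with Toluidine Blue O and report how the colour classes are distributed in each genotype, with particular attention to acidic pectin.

The stir plate is what catches my eye. Trichomes freed that gently take up this dye slowly, so I should allow about an hour. Had they been vortexed, most would be pink-purple in five minutes, probably because the rough treatment opens a way in. If I borrowed that timing, I could miss most of the pectin-positive cells, and my table might mainly describe how battered each preparation was.

I first need to confirm that agitation method, speed and duration are identical across the set. For each sample I will then pipette 20 µL of rinsed trichomes into 20 µL of 0.02% (w/v) aqueous dye, for a final 0.01%, close the lid, and incubate for 60 minutes at room temperature away from light.

I regard that hour as a reasonable starting value, since the evidence does not define a minimum. Ahead of the survey, I will follow the reference and a few dissimilar genotypes through 5, 30, 60 and 120 minutes. Whichever time finds them all on a plateau becomes the time for everything. I will vortex one extra preparation as a positive control.

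For scoring I want aqueous mounts, brightfield and four categories: pink-purple, blue-green, mixed and faint/unstained. My denominator is every whole trichome I examine. Discarding blanks or reading only snapped bases would bring the damage bias straight back. Both even and speckled pink-purple indicate acidic pectin. I can disregard stuck-on clumps, and a sucrose gradient to remove them would do nothing for the slow uptake.

If I find many pale cells, my first move is more time in dye, before any suspicion that the chelator stripped their pectin. Ruthenium Red gives me a second opinion, as it seems indifferent to the release method. I may see no blue-green at all, and if traces of lignin matter I will need a permanganate-based stain.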